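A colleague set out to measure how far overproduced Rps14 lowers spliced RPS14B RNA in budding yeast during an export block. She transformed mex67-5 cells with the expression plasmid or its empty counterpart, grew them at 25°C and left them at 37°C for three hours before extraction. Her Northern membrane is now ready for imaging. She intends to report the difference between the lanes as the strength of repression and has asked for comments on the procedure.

Similar lanes would not establish weak repression here. Export arrest can feed mature RNA to the nuclear exosome, emptying the control lane regardless of Rps14. If that lane is faint, she should repeat the comparison in mex67-5 rrp6Δ. She should also shorten the incubation, since three hours of heat can deplete spliced RNA even without Rrp6. About an hour is worth trying, provided an empty-vector pilot shows a strong band then. Because success varies among labs, she should verify that the deletion restores the band and that Rps14 reduces it again.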